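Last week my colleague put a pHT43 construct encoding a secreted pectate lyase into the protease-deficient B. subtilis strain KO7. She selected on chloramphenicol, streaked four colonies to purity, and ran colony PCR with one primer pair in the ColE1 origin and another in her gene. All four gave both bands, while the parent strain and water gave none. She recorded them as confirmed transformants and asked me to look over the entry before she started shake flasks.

I approved the entry after checking the strain name. Had she used WB800 or WB800N, I would have asked for a miniprep and digest. Both harbor an old pBR322 derivative in the chromosome, so origin and bla primers amplify without any transformation, and a pHT vector can recombine there to leave resistant cells with no free plasmid.

She used KO7, however, whose protease deletions are markerless and leave no such remnants. Her vector has no comparable place to recombine, and her bands come from the DNA she introduced. Her confirmation is adequate, and the flasks can go ahead.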